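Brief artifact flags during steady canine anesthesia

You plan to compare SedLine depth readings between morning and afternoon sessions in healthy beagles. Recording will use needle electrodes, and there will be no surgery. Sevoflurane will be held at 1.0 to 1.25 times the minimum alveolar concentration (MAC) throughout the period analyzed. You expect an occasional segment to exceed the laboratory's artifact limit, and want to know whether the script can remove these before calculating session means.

Yes. Apply the usual exclusion.

Artifact filtering becomes a problem when anesthesia is deep enough to suppress the EEG heavily. SedLine can then flag a dog's nearly flat trace while muscle activity is low, and deleting the flagged segments can strip out the deepest periods. Such recordings need a joint reading of the raw trace, suppression ratio and muscle activity, whether artifact is high or low.

The deciding fact here is the concentration. Between 0.75 and 1.5 MAC sevoflurane, suppression is mild and you can expect artifact to average under 1%. Your whole analysis window lies inside that range, so routine exclusion loses almost nothing. The reassurance comes from the dose range, since a low artifact reading alone would not establish that suppression was mild.

Proceed as follows.

1. Check needle placement and electrode contact before each recording.

2. Let the end-tidal concentration stabilize, then mark the start and end of the analysis window.

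3. Fix the artifact limit and segment length in advance, and use the same values for morning and afternoon.

4. Remove segments that exceed the limit. Also remove any recorded during a confirmed electrode fault, such as a dislodged needle, even if they pass the limit.

5. If flags persist during a session, inspect the leads and look for electrical interference, as you would in any recording. Correct the fault before continuing.

6. Record how much time was excluded from each session, so that it can be reported with the results.

7. Average the remaining depth readings for each session, and compare each dog's morning mean with its afternoon mean as planned.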